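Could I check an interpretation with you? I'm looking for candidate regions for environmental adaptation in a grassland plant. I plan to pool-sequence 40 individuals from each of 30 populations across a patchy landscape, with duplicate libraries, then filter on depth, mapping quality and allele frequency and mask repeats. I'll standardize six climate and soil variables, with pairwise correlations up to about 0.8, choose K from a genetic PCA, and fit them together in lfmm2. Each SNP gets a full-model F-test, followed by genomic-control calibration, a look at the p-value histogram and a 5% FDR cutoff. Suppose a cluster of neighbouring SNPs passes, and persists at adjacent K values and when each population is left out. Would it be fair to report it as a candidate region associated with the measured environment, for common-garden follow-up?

An allele can become common at a site because it helps plants survive there, or because seed and pollen history happened to put it there. Shared ancestry that tracks the environment is therefore the main rival explanation. Your latent factors address broad structure, genomic control and the histogram check calibration, and persistence at adjacent K values makes an artefact of that choice less likely. Some confounding could remain in a patchy landscape, but calling the region a candidate allows for that.

Correlations of 0.8 would matter if you wanted to name the responsible variable, because individual coefficients would be unstable. Your full-model F-test instead asks whether the six variables together explain allele frequency, which does not require separating their effects. Fitting six predictors plus latent factors to 30 populations limits power, but that mainly risks missing real regions. Leaving out each population also shows that no single unusual site is carrying the result.

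Pooling introduces noise through unequal DNA contributions and read sampling, although 40 plants per pool, depth filters and duplicate libraries make that manageable. Collapsed duplicates could produce a false cluster, but repeat masking and your depth and mapping filters reduce that risk. Neighbouring SNPs are inherited together, so they are not independent confirmations, and an inversion or low recombination could broaden the signal. That would undermine a claim about a causal gene, but you are only nominating a region. Likewise, the plants may be responding to something correlated with your measurements, such as grazing or soil microbes, which is still compatible with an association. Their inherited genotypes will not change with the weather on collection day or during transport.

Yes, I would go ahead as planned and report it as a candidate region associated with the measured environment. I am confident that this wording fits the evidence you describe. Whether the region actually contributes to adaptation is less certain, and your common-garden follow-up is the right next step.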